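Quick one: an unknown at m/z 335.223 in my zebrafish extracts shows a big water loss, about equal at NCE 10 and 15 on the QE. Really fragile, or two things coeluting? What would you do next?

My bet is one compound that loses water easily, but those two energies can't settle it. On the QE HF, lipid mediator spectra often barely change below about NCE 18, so if your QE behaves similarly, 10 and 15 are effectively the same measurement. In negative mode, the mass fits a HpETE or a dihydroxy species such as LTB4 or a diHETE, and very easy water loss favours the hydroperoxide.

1. Overlay 335.223, the water loss at 317.212 and any other fragments in your existing data. A constant ratio across the peak supports one compound, while shifted apexes suggest two. A matching 317.212 peak in the full scan indicates in-source loss.

2. Run PRM with separate scans at NCE 10, 20, 24, 30 and 40 and a 1 m/z window, using 10 as the baseline to see where the spectrum starts changing. Look for diagnostic fragments, such as 195.10 for LTB4, and check that they track together.

3. Treat an aliquot with about 1 mM triphenylphosphine in methanol for 30 minutes at room temperature, alongside an untreated control. A HpETE should disappear while the corresponding HETE grows at 319.228.

If it's still ambiguous, halve the gradient slope around the peak and co-inject your best candidate standard. Keep the remaining extract at −80 °C, as hydroperoxides degrade readily.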